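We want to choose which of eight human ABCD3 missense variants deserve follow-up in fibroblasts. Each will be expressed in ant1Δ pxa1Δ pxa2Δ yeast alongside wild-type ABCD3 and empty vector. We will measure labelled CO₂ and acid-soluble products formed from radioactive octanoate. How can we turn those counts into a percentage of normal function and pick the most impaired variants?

Most people would grow the strains on oleate and divide each variant's counts by the wild-type counts. To see why this fails, write the summed product counts for equal amounts of cells as

R = B + fG,

where B is the empty-vector background, G is the gain from wild-type ABCD3, and f is the fraction of that gain a variant retains.

After oleate growth, ABCD3 gives no significant gain, so G is indistinguishable from zero. The ratio (B + fG)/(B + G) then approaches one, and even a dead variant looks normal. Subtracting background merely leaves noise divided by noise. An ABCD1 control gives no warning, because it works on oleate.

After ethanol growth, ABCD3 does raise oxidation. With G positive, we can solve for f:

f = (R_variant − R_empty)/(R_wild-type − R_empty).

B cancels only if all the cultures share a medium. Therefore grow all ten strains overnight at 28°C in 2% ethanol medium without oleate or Tween 80, calculate 100f from replicate assays, and take the variants with reproducibly lowest values into fibroblasts.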